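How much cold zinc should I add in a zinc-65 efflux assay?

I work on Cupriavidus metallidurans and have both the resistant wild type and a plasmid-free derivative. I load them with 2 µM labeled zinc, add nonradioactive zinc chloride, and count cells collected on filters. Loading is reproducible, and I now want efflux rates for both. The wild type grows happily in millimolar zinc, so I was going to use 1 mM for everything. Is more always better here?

Accepted answer: No. The cold zinc is also an exposure, and your plasmid-free strain lacks the high-capacity export that protects its parent. Near its tolerance limit, zinc can pile up inside, diluting the tracer or inhibiting the cells. Raising the chase can then lower the efflux you measure.

Get a growth IC50 for each strain in your medium. Begin at roughly a tenth of it, provided that remains a large excess over your 2 µM label, and test a few doses. For each, measure total cell zinc by ICP-MS before and afterward, because radioactivity says nothing about the cold metal.

Fit C(t) = C0 × exp(−kt) and compare k and retained fraction with an unchased sample. If a dose gives slower loss and far more total zinc, drop to a lower one. It does not show that total export decreased.

A gentler chase may leave some tracer uptake, so call the rate net and run 100 µM EDTA alongside.

The slowdown rests on limited evidence, mainly from zinc-replete cells. Your resistant strain may well speed up instead.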